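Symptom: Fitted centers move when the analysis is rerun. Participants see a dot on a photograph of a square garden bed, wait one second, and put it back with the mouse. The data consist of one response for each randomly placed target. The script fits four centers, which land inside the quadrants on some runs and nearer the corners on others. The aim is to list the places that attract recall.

Likely cause: Four points may be standing in for more numerous, extended regions. Pinning them to the corners preserves any undercount.

Fix: Measure the entire density by serial reproduction. Seed about 500 chains uniformly, handing each response to a fresh participant for around 20 steps, or longer if the distribution keeps changing. Apply Gaussian smoothing to the final positions at about 0.04 of photograph size. Look for ridges and peaks of varying strength near edges and vertices.

Check: Retain peaks that persist across split halves and kernel widths. Quote exposure and smoothing with the count, because briefer viewing or wider kernels can reduce it.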